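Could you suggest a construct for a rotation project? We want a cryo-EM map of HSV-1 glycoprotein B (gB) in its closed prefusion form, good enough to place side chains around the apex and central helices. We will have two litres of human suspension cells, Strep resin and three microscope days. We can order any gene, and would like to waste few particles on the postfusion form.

Before choosing a way to exclude the unwanted form, ask what it has in common with the wanted one. Damage to a part that serves two purposes usually costs you both. A mutation used to separate the gene regulator YAP from its partner TEAD, for example, also loosens its hold on another partner, SRF, so TEAD gets credit for SRF's work.

In gB, the part with two uses is the central helix, which is straight in both closed and postfusion trimers. Published "prefusion-stabilising" prolines such as H516P probably disfavour both. They trap a kinked, open intermediate called the primed state, so copying them would spend your three days on the wrong apex.

Order wild-type residues 31–904 behind a signal peptide and an N-terminal Strep tag. This keeps the natural restraints, including the membrane-proximal region. Extract in DDM/CHS at pH 8, and expect about 80% closed particles, with only around a tenth postfusion. Subclassify the prefusion-like particles in three dimensions, keeping those with straight, bundled helices and a sealed apex.

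The S392C/A527C disulfide, without proline, gives a uniformly closed population, but distorts the loop around residue 392. Since you want native side chains, use wild type.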